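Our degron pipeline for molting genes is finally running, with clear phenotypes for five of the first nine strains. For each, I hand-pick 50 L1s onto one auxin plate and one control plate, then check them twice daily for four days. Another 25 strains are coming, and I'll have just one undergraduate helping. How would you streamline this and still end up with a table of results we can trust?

I'd replace hand-picking and twice-daily checks with a standardized screen at two fixed times, saving detailed time courses for the hits.

- Bleach, hatch overnight and pipette about 40 L1s per well onto 12-well agar plates, keeping 4 mM auxin and vehicle on separate plates. Use duplicate wells and enough food for four days.
- Run six to eight strains per batch, always including the TIR1-only parent and one established hit. Repeat any batch whose controls fail.
- Score at 48 and 96 hours at 20°C, using fixed categories such as normal, delayed, arrested, trapped in cuticle and dead. Photograph each well so calls can be reviewed.
- Test every strain from two independent bleaches, adding a third if they disagree.

Pilot this on your first nine strains, which checks that it recovers the five hits and trains your undergraduate. Code the plates, make a reference photo sheet, and both score the pilot and about a tenth of later wells.

Record one spreadsheet row per well, including date, auxin type, dose and batch, scorer, starting number and category counts. Count starting numbers just after plating, because dead L1s are easily missed. Set the hit threshold beforehand, and report each replicate's percentage and sample size.

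Before calling any strain negative or weak, including your current four, test IAA and K-NAA separately at 4 mM, with matched ethanol and plain controls respectively. A strain can arrest on one and reach adulthood on the other, even when both appear to clear the protein. How often is unknown, and neither is consistently stronger, so count a reproducible phenotype on either as a hit. For a negative, require normal development and protein loss on both. Otherwise, list it as "no phenotype, inconclusive."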